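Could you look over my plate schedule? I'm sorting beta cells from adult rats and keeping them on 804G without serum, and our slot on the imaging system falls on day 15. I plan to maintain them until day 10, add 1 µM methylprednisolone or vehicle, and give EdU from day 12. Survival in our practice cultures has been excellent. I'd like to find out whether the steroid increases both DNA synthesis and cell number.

Counting back from the imaging slot is the usual way to plan, but here it risks a false negative. These cells can lose their proliferative response to glucocorticoids by day 6, even with excellent survival. Keep your booking and move the first dose to day 1, or day 3 at the latest. You will not use up the effect, because continuous treatment keeps bringing cells into cycle for about two weeks.

1. Plate on 804G in Ham's F10 containing 10 mM glucose, 2 mM glutamine, 0.5% lipid-rich albumin and 50 µM IBMX. Include parallel wells for counting.
2. On day 1, take a baseline live count and start 1 µM 6α-methylprednisolone or vehicle.
3. Replace medium and treatment on days 4, 7, 10 and 13.
4. Keep 10 µM EdU present on days 12–15, remembering to include it in the day 13 change. If your slot moves earlier, leave at least two days between first dose and labeling.
5. On day 15, score EdU and count live cells over entire parallel wells with Hoechst and propidium iodide. Express treated counts relative to both baseline and vehicle. Expect around half again as many cells. You need these counts because DNA synthesis alone does not prove expansion.

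If you have already dosed a plate on day 10 and it shows nothing, record the start day and call the result inconclusive. Extra replicates or a longer pulse will not rescue it. To settle the matter, run day 1 and day 10 starts from the same isolations, each with five days of treatment, EdU for the final three, and age-matched vehicle wells. If only the early arm responds, timing was responsible. If both fail, examine dose, glucose and EdU detection.

The window rests on limited evidence, so test start days yourself if you switch medium, mitogen or species, or move to intact islets.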